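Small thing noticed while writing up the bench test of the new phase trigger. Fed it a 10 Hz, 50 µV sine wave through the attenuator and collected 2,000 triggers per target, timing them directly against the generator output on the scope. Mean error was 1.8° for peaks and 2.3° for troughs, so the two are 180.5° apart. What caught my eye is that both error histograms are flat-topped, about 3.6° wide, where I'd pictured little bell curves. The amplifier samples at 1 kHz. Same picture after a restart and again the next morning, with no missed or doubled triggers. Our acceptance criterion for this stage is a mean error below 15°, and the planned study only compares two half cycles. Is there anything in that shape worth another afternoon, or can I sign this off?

You can sign this off. A flat top is exactly what sampling at 1 kHz should give you: each sample lasts 1 ms, which is 3.6° of a 10 Hz cycle. The true target falls anywhere between two samples and the trigger waits for the next, so errors spread evenly over that width. You would only see a bell curve if other jitter were large enough to blur the edges.

That wait also predicts a mean error of half a sample, or 1.8°, matching your peaks. The extra 0.5° for troughs is about 0.14 ms, which is immaterial when comparing half cycles, and both means are far inside your 15° limit.

For the write-up, you could say: "Mean errors were 1.8° for peaks and 2.3° for troughs (2,000 triggers each), with no missed or doubled triggers. Errors were approximately uniform over 3.6°, consistent with 1 ms sampling resolution at 10 Hz."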